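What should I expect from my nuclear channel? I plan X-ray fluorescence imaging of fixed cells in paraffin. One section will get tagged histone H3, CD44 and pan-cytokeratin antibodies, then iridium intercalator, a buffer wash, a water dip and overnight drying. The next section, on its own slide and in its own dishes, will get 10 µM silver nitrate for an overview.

Whenever two stains appear in a plan, I check whether they meet, because stains with distinct signals can still precipitate together. Silver nitrate applied over an iridium intercalator can do so, leaving flakes that put false objects in both images.

For that, both must reach the same specimen. Yours never share a slide or a dish, so your iridium section is getting the ordinary silver-free preparation.

Expect iridium to mark nuclei and follow histone H3. Go ahead with ten minutes of intercalator and a five-minute wash, and segment that section using iridium with the average of its scaled CD44 and pan-cytokeratin channels.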